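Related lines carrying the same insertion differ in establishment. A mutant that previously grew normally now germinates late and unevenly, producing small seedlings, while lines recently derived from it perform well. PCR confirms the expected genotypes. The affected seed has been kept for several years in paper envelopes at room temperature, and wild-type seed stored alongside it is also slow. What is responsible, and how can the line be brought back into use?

Seed ageing is almost certainly responsible. Paper envelopes let seed take up moisture from the air, and several years at room temperature cause damage that shows up as slow, uneven germination and weak seedlings before the seed dies altogether. The slow wild type stored alongside it and the healthy recent descendants both point to storage. One generation of fresh seed should restore the line.

Assuming this is Arabidopsis, I would do the following:

1. Sow a few hundred seeds soon, keeping some in reserve. Sterilise gently, for about five minutes in 1% sodium hypochlorite followed by thorough rinsing, because old seed tolerates harsh treatment poorly.
2. Plate on half-strength MS with 1% sucrose and no selection. Stratify for three to four days at 4 °C, then move to about 22 °C in the light, allowing two weeks for stragglers.
3. Transfer eight to twelve healthy seedlings to soil once they have true leaves, cover them for the first few days, and confirm their genotypes. Using several parents avoids founding the stock on one abnormal plant.
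4. Grow wild type and any comparison lines alongside them, since the parents' environment affects seed performance. Use this generation only for seed.
5. Harvest plants separately, allow three to four weeks of dry after-ripening, and compare germination using about 100 seeds per lot. Expect over 90% within about three days of moving stratified seed into the light.

If very little of the old seed germinates, try about 10 µM GA3 in the medium or nick the seed coats, although neither will revive dead seed. Failing that, reorder the line or recover it from a healthy derivative, backcrossing and genotyping to remove any other mutations.

Store the new seed thoroughly dried, in sealed tubes over silica gel at 4 °C, with a backup at −20 °C. Let the tubes reach room temperature before opening them, so that condensation doesn't wet the seed.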